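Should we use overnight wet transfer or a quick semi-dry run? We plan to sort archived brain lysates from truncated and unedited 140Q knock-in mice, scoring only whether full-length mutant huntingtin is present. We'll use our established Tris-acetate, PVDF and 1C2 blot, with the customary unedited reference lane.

You are applying one detection method to long and short forms of a protein, and a form that escapes detection can be mistaken for one that isn't made. Exon 1-sized huntingtin can indeed be missed by 1C2 or lost on PVDF. Results differ among laboratories, so if that fragment were your question, you would check with mEM48 on nitrocellulose.

Your sorting, though, depends entirely on the full-length band. Unedited mice have it and truncated mice lack it, whether or not the fragment shows.

Choose overnight wet transfer, which generally moves such a large protein more completely. Keep the tank cold, use PVDF and 1C2 as planned, and score each lysate against the reference lane.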